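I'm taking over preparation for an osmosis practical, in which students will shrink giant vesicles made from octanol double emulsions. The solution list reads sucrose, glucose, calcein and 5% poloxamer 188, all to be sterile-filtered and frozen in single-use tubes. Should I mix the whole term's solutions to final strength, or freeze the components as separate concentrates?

Microbes in the sugar aren't a concern with filtered, frozen aliquots.

Premixing does lock in a surfactant level that was established in a different formulation. Too much surfactant can split a film just as it parts from its oil, possibly through uneven tension along the surface. Our list omits the customary glycerol, and without it 5% poloxamer can burst vesicles as they form. Some labs see this and others don't, for no known reason. I could end up with a freezer full of solutions that give the class nothing to shrink.

I'll freeze separate concentrates and rehearse one small, membrane-labelled batch. If the vesicles keep their calcein, the recipe stays. If I get oil beads on a green haze, I'll try 0.1% w/v poloxamer outside and 0.02% inside. Any stubborn caps will get more lipid, then a minute at 2,000 × g. Since those remedies come from one setup, I'll confirm dye retention again before printing the handout.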